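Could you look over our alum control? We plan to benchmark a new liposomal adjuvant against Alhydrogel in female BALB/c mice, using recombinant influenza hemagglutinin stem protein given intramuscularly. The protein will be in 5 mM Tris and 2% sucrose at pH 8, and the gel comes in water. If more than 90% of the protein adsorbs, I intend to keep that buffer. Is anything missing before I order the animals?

Your alum control needs salt. Stem protein on alum gives lower titers and weaker protection in NaCl-free Tris–sucrose than with 140 mM NaCl. Adsorption exceeds 90% either way at the same pH, so your acceptance test would pass a weak control and flatter the liposomes. Salt may act by aggregating the gel or by bringing the injection close to isotonic.

1. Formulate to final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. For each milliliter, use 100 µl of 1.4 M NaCl, and top up the Tris and sucrose to allow for dilution by the gel and salt stocks.
2. Pellet a sample of the finished mixture and assay the supernatant for unbound protein. Record adsorption, but judge potency by the immune response.
3. Compare the adjuvants by stem-specific IgG. One workable design uses 0.1, 1 or 10 µg of protein with 50 µg of adjuvant in 100 µl, injected twice, three weeks apart.

Order the mice, and make the salted formulation your benchmark.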